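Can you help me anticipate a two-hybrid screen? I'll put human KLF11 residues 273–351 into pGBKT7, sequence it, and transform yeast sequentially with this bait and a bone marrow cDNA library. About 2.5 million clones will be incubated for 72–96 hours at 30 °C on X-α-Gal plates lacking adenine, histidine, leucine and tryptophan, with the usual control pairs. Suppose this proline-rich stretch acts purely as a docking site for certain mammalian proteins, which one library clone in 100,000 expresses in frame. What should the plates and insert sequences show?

Let's start with the numbers. We screen 2.5 million clones, and one in 100,000 expresses a partner in frame, so we expect about 25 real interactors, with sampling variation of roughly five either way.

We should ask whether the bait could activate the reporters alone, since proline-rich pieces of transcription factors sometimes do. That would give growth regardless of prey and swamp the screen. But we have supposed that this stretch is purely a docking site for mammalian proteins, so it has no activation function of its own, and the Gal4 DNA-binding domain supplies none. Plating bait with empty prey vector will confirm this cheaply.

We may also pick up prey that activate reporters independently of the bait. Requiring adenine and histidine independence together with blue colour keeps that background down, and retesting against empty pGBKT7 removes those that remain.

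So we should see mostly bare plates with roughly two dozen blue colonies overall, perhaps fewer if some interactions are weak, plus a few false positives. The positive control should grow blue and the negative should not grow. Confirmed inserts should be in frame with the Gal4 activation domain and encode the docking partners, with repeats or overlapping fragments sharing a binding region, plausibly an SH3 or WW domain.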